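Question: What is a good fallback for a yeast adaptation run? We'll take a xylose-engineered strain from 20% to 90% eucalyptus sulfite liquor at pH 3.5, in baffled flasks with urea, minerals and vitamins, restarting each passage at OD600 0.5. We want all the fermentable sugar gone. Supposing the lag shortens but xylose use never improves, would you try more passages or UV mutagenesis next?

Best answer: Both options keep the same stripped-down medium. When cells lack something they need for a response, pushing harder may accomplish nothing. People studying red light meet this with retinal cells: the nitric oxide signal doesn't budge in buffer without fuel, and the sensible move is to add pyruvate before altering the light dose.

Extra passages or mutations are your version of more light. The yeast works through hexoses and acetate before xylose, and on minerals it can stop growing too soon. A better xylose user then probably gains no advantage, so you could discard the strain as unimprovable without ever having selected for what you want.

I'd branch most lines into liquor with 10 g/L yeast extract, or better, start them there. Nutrition isn't proven to be the whole explanation, but lines grown to high density this way can go on to use xylose with just urea and minerals. Also cut your starting OD600 to 0.1 or less, as heavy inocula ride out inhibitors without adapting. Make sure xylose has been consumed before each transfer. Finally, put isolates from every line back into concentrated cheap medium. Expect some to grow badly, and keep those with the least xylose left and the most biomass, even if they start a little later.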